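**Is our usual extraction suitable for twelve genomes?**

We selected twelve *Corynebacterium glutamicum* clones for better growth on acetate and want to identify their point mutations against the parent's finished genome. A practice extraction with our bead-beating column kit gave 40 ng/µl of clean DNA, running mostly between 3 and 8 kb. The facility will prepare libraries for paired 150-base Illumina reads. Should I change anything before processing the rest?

Your current kit is suitable, so carry on with it.

Bead beating becomes a problem with this species when you need long molecules, such as 20 kb fragments for long-read assembly. Detergent alone opens the cells poorly, so that job calls for something like Zymolyase, which contains protease as well as glucanase, in mixed detergents with DTT. Your reads, however, are 150 bases long. The facility will fragment the DNA into inserts of a few hundred bases, and your 3–8 kb pieces are already much larger than that.

1. Grow each clone from a single colony. Include the parent so that you can recognize differences that were already in your starting stock.
2. Pellet the amount of culture that the kit specifies, since overloading can reduce purity and recovery.
3. Beat the cells with the settings from your practice extraction, cooling the tubes between cycles if they get warm.
4. Spin down the beads and debris, and treat with RNase as the kit directs.
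5. Bind and wash the DNA, then spin the empty column to remove residual ethanol.
6. Elute in a buffer that the facility accepts, usually 10 mM Tris with little or no EDTA.
7. Measure concentration with a fluorometer and check that A260/A280 is around 1.8.
8. Run a little of each sample on a gel. A smear like your first one is fine. Repeat any preparation that consists mainly of pieces a few hundred bases long.
9. Submit the requested amount and ask for roughly 50-fold coverage or more. Align the reads to the reference, call variants and discard those shared with the parent.

Short reads can leave changes inside long, identical repeats ambiguous, but longer input DNA would not alter that. For finding point mutations with these libraries, a gentler extraction would add hours of work without improving the answer.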